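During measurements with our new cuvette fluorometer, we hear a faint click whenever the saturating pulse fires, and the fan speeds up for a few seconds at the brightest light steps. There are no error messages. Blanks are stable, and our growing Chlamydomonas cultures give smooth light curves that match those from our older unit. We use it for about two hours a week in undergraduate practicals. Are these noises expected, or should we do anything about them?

Both noises sound normal, and you don't need to do anything about them. The click is typically a relay, shutter or power component responding as the pulse fires, and the fan speeds up to clear the extra heat from the light source at the brightest steps. Stable blanks and curves that match your older unit are good evidence that the instrument is working properly.

Keep the vents clear and carry on with the practicals. It is worth telling students to expect the click, so that they don't open the chamber mid-measurement. You would only need to contact the supplier if the sound changed to grinding or rattling, or if readings began to drift or errors appeared.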